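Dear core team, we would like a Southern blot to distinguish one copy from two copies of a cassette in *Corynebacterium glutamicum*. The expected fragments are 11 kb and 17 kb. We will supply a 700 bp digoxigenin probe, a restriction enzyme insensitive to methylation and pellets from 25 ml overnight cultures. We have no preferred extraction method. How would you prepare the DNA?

Thank you for the details. Host methylation blocking the digest would be the customary concern, but your enzyme removes it.

What catches our attention is that the readout is molecular length, and the molecules must first come out of a very robust cell. Any random breakage during extraction is added to the deliberate cuts, and the longer a fragment is, the less often it survives. Treatments that avoid breakage, meanwhile, may never get through the wall.

Mechanical lysis can bring this species' DNA down to 2–8 kb, below both of your bands. The 17 kb band would suffer most, so two-copy strains could be especially hard to identify. Detergent-only lysis can leave us with nothing to load.

We suggest an unlikely reagent, the yeast-lysing preparation Zymolyase. There is no yeast glucan here for it to attack, but it contains protease as well as glucanase, and that may help detergents through the envelope. Together they can yield about 20 kb DNA.

We would take each pellet up in 2 ml of 250 mM NaCl, 2 mM EDTA, 5 mM DTT and 1 mg/ml RNase A, with SDS, Triton X-100 and Tween-80 at 2% each and 30 units of Zymolyase 100T. Half an hour at 50°C precedes 3 hours at 37°C, gentle phenol:chloroform extraction and isopropanol precipitation. Because experience extends to only one isolate, and your larger band is near the expected size, please send a spare pellet for a trial blot.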